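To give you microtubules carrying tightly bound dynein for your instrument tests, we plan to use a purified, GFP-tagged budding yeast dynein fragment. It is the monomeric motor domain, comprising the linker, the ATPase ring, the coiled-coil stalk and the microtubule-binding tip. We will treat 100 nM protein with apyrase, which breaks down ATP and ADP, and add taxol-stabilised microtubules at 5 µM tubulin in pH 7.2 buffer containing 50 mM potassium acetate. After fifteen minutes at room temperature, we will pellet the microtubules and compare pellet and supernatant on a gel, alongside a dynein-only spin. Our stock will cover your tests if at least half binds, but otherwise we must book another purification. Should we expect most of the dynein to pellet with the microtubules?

Dynein's grip on a microtubule depends on its nucleotide state. ATP at the main catalytic site weakens binding, while the nucleotide-free motor binds tightly. Apyrase converts leftover ATP and ADP to AMP, so the treatment should leave this fragment in the strong-binding state.

I do need to consider whether a monomer holds on well enough without a second head. Dimerisation matters for processive walking, but one ring, stalk and tip contain everything needed for tight attachment, with a dissociation constant typically below a micromolar. Tubulin is in fiftyfold excess, so free sites stay near 5 µM. Even with a cautious constant of 1 µM, the bound fraction is five divided by six, or about 83%. Affinity would have to weaken to about 5 µM before only half bound.

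Could the conditions weaken it that far, or remove the polymer? The interface is partly electrostatic, but 50 mM potassium acetate at pH 7.2 is mild. Taxol-stabilised microtubules persist at room temperature, and even losing half of them would leave about 71% bound on the same cautious estimate. With micromolar sites, binding should equilibrate well within fifteen minutes. Motors that let go during the spin can rebind neighbouring microtubules, so I expect little loss there.

The remaining question is whether dynein could reach the pellet without binding. Aggregates would sediment in the dynein-only spin too, so they would be recognised. That control lacks a microtubule pellet in which liquid could be trapped, but 5 µM tubulin is only about 0.5 mg per mL. Such a small pellet holds a tiny share of the reaction volume, far too little to mimic majority binding. The fragment also runs well above tubulin and apyrase on a gel, so its band can be compared cleanly.

Yes, I expect most of the dynein to pellet with the microtubules, and I am quite confident that it will pass the halfway mark. Run the spin as planned with the existing stock.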